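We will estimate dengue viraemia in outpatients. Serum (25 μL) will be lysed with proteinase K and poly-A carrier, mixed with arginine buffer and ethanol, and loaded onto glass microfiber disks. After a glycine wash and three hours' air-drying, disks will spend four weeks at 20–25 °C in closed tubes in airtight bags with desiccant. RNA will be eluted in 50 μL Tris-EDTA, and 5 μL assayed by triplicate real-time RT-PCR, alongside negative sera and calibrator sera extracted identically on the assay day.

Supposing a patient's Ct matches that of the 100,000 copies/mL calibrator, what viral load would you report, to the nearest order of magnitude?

I would report about 100,000 (10⁵) copies/mL of serum.

Patient and calibrator sera pass through the same volumes and extraction chemistry, so dilution and recovery cancel, and no further conversion is needed. At this concentration, 25 μL of serum contains 2,500 copies, giving up to 250 per reaction. That is comfortably within the usual quantitative range of real-time RT-PCR.

The one difference is that the patient disks are stored for four weeks while the calibrators are fresh, so any RNA decay would make the estimate too low. However, changing the nearest order of magnitude would take more than a roughly threefold loss, or about 1.7 cycles. That is unlikely here. Proteinase K and washing remove most ribonuclease, and drying followed by sealed storage with desiccant greatly slows both residual enzyme activity and hydrolysis. The assay also needs only a short stretch of intact RNA, so occasional breaks in the genome cost little signal. The design supports an estimate at this precision without a storage correction.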